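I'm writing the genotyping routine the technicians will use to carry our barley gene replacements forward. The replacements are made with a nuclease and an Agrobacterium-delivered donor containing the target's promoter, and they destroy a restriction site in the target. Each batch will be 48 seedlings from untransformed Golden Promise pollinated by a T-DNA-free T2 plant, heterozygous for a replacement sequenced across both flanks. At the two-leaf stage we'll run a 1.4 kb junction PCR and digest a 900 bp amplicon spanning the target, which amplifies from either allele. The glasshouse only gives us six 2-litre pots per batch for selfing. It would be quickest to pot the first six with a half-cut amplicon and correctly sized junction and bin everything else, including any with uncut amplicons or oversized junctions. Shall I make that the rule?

A heterozygous pollen parent should give about 24 carriers among 48 seedlings, against six pots. With normal transmission, the chance of fewer than six is below one in a hundred million. Poor transmission, accidental selfing and failed assays would together have to remove three quarters of the carriers before the expected supply fell to six, and nothing stated suggests that. Discarding a good plant therefore costs almost nothing.

An uncut amplicon might look like a valuable homozygote, but every true seedling of this cross inherits a cuttable Golden Promise allele. A failed digest, allele dropout or mix-up is more likely, and none merits a pot. Oversized junctions could reflect rearrangement or a PCR artefact. They would deserve investigation in a screen for new events, but here the aim is to propagate one already sequenced.

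Wrongly keeping a plant matters more. Incomplete digestion could make a wild type look heterozygous, but it would not also generate the correct junction. Residual donor, promoter included, could supply an uncut product, but the parent is T-DNA-free. A copy of the replacement elsewhere in the genome is unlikely given both sequenced flanks, and the planned selfing would expose it through a lack of fully uncut progeny. New editing is not expected without the nuclease.

The remaining issue is wording. Strands from the two alleles can reanneal late in PCR into heteroduplexes that resist digestion, so a true heterozygote may appear up to about three quarters uncut. A literal demand for equal intensities could reject most carriers.

Yes, the rule can be adopted with high confidence: pot the first six with a correctly sized junction and a half-cut amplicon, and bin the rest. Define half-cut as showing both the 900 bp band and the expected fragments, whatever their relative brightness.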